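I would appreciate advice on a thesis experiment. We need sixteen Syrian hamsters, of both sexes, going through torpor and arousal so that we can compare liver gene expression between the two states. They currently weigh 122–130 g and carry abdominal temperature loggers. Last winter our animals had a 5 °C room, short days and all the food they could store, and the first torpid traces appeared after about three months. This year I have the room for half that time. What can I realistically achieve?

Long waits like last winter's arise because Syrian hamsters are facultative hibernators, and a full larder removes one of their strongest cues. Controlled shortage can bring onset forward to about day 31, giving you the first few cycles.

1. Have restriction in the cold approved, including weight-loss and bout-length limits for rewarming and refeeding. Animals that cannot arouse may die.
2. Spend days 0–20 on single housing at 5 °C, eight hours of light and normal feeding. Shorter acclimation appears to undermine repeated cycling.
3. Keep weights within 115–135 g, using roughly 8–10 g of food daily if needed.
4. Clear stores but spare nests. Feed 10 g on day 21, 5 g on day 22, then 3 g daily. Never limit water.
5. Record temperature every 90 minutes or less, counting only bouts that end in spontaneous rewarming. Observe breathing for five minutes daily during torpor, and get immediate veterinary help if you see none.

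This schedule rests on one laboratory's experience and leaves the food unspecified, so pilot either chow or sunflower kernels. Underfeeding itself alters liver expression. If that would confound your comparison, negotiate a longer booking instead.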